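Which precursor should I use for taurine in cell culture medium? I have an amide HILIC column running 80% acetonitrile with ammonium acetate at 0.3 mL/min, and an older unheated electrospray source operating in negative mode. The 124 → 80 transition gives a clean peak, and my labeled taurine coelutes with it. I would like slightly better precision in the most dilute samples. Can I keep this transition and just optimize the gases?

You can keep it. A small polar amine, plenty of acetonitrile and an unheated probe would call for an extra check if you were measuring positive ions. In that case, raising nebulizing gas or LC flow can drain [M+H]⁺ into [M+ACN+H]⁺, sometimes so thoroughly that the adduct makes the better precursor.

However, you are working in negative mode. Your m/z 124 is deprotonated taurine, so competition between those two positive ions has no bearing on it, and 124 → 80 is the usual choice.

Optimize in the ordinary way. Make repeated on-column injections of a dilute sample while changing nebulizing gas, drying gas and collision energy one at a time. Pick the combination with good signal-to-noise and the steadiest peak areas, and set the dwell time to give around fifteen points across the peak. Save those conditions and calibrate against your labeled taurine by area ratio.

Check unspiked medium as well, because serum supplements can contribute taurine. Then confirm that replicates at your lowest level read within ±20% of the expected value, with a CV no greater than 20%.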